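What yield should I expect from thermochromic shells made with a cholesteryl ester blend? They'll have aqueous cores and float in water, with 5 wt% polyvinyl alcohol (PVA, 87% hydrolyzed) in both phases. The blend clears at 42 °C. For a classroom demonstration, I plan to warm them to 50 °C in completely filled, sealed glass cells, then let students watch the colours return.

Evaporation is the usual worry with warm suspensions, but your full, sealed cells take care of it.

I'd look instead at asking one surface coating to serve across a phase transition in both directions. Segments that a disordered liquid accepts may be rejected once its molecules line up again, briefly leaving the surface unprotected. This is an untested idea, but the ingredients are present: acetate groups on your PVA, and a blend that reorders at 42 °C. Your shells could disappear just as the students look for colour.

With one family of short-pitch cholesteric mixtures, shells in 5 wt% of 80–89% hydrolyzed PVA can tolerate heating but break within seconds of cooling out of the isotropic phase. With 98–99+% grades they stay intact, and the alignment change near clearing mostly or wholly vanishes. Your esters may differ, so I'd suspect heavy losses without promising a number.

Try a small cell of your recipe beside one with 5 wt% of at least 98% hydrolyzed PVA in both phases, dissolved at 90–95 °C. Film from before cooling, count survivors, and switch grades if the second cell does better. Even survivors may reflect unevenly, so if uniform colour matters most, anneal the shells in the cholesteric phase and keep the demonstration below 42 °C.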